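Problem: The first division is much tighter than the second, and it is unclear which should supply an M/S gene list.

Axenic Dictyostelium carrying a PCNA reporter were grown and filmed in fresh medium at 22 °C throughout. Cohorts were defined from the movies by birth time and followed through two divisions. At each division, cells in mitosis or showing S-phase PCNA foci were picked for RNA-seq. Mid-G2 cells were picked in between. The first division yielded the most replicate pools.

Discarding the first division in haste would waste the best samples here. That precaution belongs to cultures released from cold shock. Their first cycle poorly reproduces the normal M/S program, probably because of the chilling, and bulk samples timed by visible division can already be rich in growth transcripts. In that case, compare about 5–7 hours after release with about 3 hours to avoid reversing the signature.

These cells stayed at 22 °C throughout. Their first recorded division is an ordinary one, with no shock to recover from, and each cell's phase was observed directly when it was picked.

Proceed with the standard comparison. Normalize the counts, test the first-division M/S pools against the mid-G2 pools, and keep genes that are significantly higher in M/S after correcting for multiple testing. The second division is broader because individual cycle lengths vary, and its pools can serve as a consistency check. As with any such list, confirm that replication and cytokinesis genes are present and ribosomal genes do not dominate.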